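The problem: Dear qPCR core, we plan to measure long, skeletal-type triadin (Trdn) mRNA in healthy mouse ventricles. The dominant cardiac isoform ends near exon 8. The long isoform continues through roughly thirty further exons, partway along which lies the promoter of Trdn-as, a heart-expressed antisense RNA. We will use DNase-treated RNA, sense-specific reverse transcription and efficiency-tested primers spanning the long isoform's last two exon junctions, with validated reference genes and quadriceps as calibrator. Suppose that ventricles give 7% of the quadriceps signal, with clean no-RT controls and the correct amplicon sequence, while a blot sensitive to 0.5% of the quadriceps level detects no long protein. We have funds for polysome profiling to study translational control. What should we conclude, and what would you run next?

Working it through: Message at 7% and protein below 0.5% suggest a gap of at least fourteenfold, which invites a translational explanation. Genomic DNA is an unlikely source given the DNase treatment, junction primers and clean no-RT controls. Trdn-as itself is also unlikely: reverse transcription is sense-specific, the product has the sense splice junctions, and antisense transcription from that promoter heads away from the final exons.

The argument still assumes that RNA containing the last two junctions also contains the beginning of the gene. Only its far end has been measured.

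If that assumption is false, something must start sense transcription internally in heart, and the Trdn-as promoter is a good candidate. It is active in this tissue, and mammalian promoters commonly fire in both directions. Divergent transcription there would run along the sense strand through the remaining Trdn exons, using their normal splice sites and polyadenylation signal. The resulting RNA would pass strand selection, give exactly the expected amplicon and be unable to encode long triadin.

The alternative requires some transcripts to escape cardiac termination near exon 8, traverse the antisense unit, and then be silenced or yield unstable protein. That is possible, but an internal start explains both observations with one event and seems the better bet, although it remains unproven. Polysome profiling with these primers would not separate the accounts, because a truncated noncoding RNA in light fractions would look like a repressed messenger.

The supported conclusion is only that ventricles contain spliced sense RNA from the distal end of Trdn. The next run should be junction qPCR along the long isoform, covering the long-specific junction near exon 8 and both sides of the antisense promoter, each with its own sense-specific priming and quadriceps calibration. A step up to about 7% beyond the promoter would favour an internal start, to be located by cap-dependent 5′ RACE. Polysome funds should stay unspent unless the signal holds near 7% throughout.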